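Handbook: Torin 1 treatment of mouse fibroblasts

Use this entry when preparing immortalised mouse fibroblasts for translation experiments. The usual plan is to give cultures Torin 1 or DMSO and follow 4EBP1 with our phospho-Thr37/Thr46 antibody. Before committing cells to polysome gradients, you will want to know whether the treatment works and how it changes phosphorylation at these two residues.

Read this antibody's band as a pool of singly and doubly phosphorylated 4EBP1. In gastric carcinoma cells, high-dose rapamycin raises the single form while lowering the double form, so a summed signal might hide a response. With Torin 1 in fibroblasts, treat such divergence as possible without assuming it.

1. Grow parallel cultures for six passages in light or heavy (Lys+8/Arg+10) medium, so that each peptide has an isotope partner. Treat the heavy cells and give the light cells DMSO.
2. Lyse in 9 M urea with phosphatase inhibitors to preserve the phosphates.
3. Blot a portion of each lysate for 4EBP1 pSer65/pThr70, RPS6 pSer235/pSer236 and both total proteins. Reduced phosphorylation shows drug action even with a flat Thr37/Thr46 band. If nothing drops, check the stock and dosing.
4. Mix the remaining lysates 1:1 by protein, so that later losses affect both equally.
5. Reduce, alkylate and dilute 1:4 to let trypsin work. Digest 100–200 µg overnight with 10 µg/mL trypsin, then desalt on C18.
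6. Couple 7 µg of the phospho-antibody per 100 NHS beads. Its broad binding now helps, because it collects both forms. Prepare separate total-4EBP1 beads to track abundance.
7. Incubate the digest with three beads per target in 1 M KCl/100 mM Tris, pH 8.0, for 3–12 hours at 4°C.
8. Wash with PBS, 10 mM ammonium bicarbonate and finally water to remove unbound peptides and salt.
9. Spray-elute in microwells with 5 mg/mL CHCA in 50% acetonitrile/0.4% TFA, and run linear-mode MALDI. This is the decisive step, because the second phosphate adds about 80 Da and separates what the band combines. It does not separate pThr37 from pThr46.
10. Calculate heavy/light for each form. Partners are captured and ionised alike, so each ratio is that form's fold change.

Record both ratios beside total 4EBP1, and run the gradients with a treatment that lowers phosphorylation in step 3.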